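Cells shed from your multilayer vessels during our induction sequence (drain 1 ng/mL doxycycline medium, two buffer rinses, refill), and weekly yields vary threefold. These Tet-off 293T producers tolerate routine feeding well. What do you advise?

Drop the rinses. They are probably stripping your loosely attached 293Ts, since ordinary feeds are harmless. At 1 ng/mL, medium changes alone dilute doxycycline enough to induce.

1. Drain thoroughly and immediately refill with warm, dox-free medium. Pour away from the growth surfaces, equalize the layers, and tilt slowly.
2. Change the medium again at 24 hours to remove leftover dox, and harvest from 48 hours. Use one lot of tetracycline-free serum.
3. Seed by count and induce at 70 to 80% confluence, since overgrown sheets peel.

The gain may depend on your line, so compare rinsed and unrinsed vessels, counting shed cells and measuring the whole week's yield, since unrinsed cultures may start more slowly. Polylysine coating is unlikely to help. If induction lags, add a medium change after 4 to 6 hours. If yields still swing, wash trypsinized cells twice by centrifugation and seed directly into dox-free medium.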